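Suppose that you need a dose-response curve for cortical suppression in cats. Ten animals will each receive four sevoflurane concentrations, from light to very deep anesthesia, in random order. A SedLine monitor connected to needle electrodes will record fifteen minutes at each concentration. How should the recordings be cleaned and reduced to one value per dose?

Notice that the outcome is an absence of signal, and that the cleaning must somehow preserve it. Software built to recognize bad recordings may also reject truly quiet ones, perhaps because little but noise is left. When it does, the losses fall where the effect is strongest.

Here those would be the flattest epochs at the top dose. A simple artifact cutoff could leave mostly bursts behind, making the curve level off too soon.

For cats this is only a suspicion, drawn from dogs, in which SedLine sometimes flags heavy suppression without any movement. For unknown reasons, their average artifact at peak suppression exceeds the awake level with sevoflurane, yet falls below it with isoflurane or propofol. An unflagged epoch can thus be deeply suppressed too.

Export artifact, suppression ratio, muscle activity and raw EEG together. Among flagged epochs, high muscle activity suggests movement and poor impedance suggests an electrode fault. Retain nearly flat epochs that show neither. Check the monitor's suppression ratio against your own, calculated from the trace as 100 × suppressed time / total time. Then summarize each cat at each dose before averaging, report the data lost per dose, and draw the curve both with and without exclusions.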